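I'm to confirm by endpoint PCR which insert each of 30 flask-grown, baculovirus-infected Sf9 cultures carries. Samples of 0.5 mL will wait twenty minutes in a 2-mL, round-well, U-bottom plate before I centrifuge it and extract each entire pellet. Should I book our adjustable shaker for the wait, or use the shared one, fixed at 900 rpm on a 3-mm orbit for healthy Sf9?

I'd be putting enlarged cells at a speed meant for smaller ones, and larger cells sink faster. Over days of amplification or expression, that makes infected Sf9 settle and behave irreproducibly, which is why those jobs need about 1,200 rpm.

Some of mine may well settle too. But the infection has already run in flasks, and my next step sends every cell to the bottom anyway. Since I extract the whole pellet, nothing is missed, and sinking early can't change which insert is present. I'll use the shared shaker as it is.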